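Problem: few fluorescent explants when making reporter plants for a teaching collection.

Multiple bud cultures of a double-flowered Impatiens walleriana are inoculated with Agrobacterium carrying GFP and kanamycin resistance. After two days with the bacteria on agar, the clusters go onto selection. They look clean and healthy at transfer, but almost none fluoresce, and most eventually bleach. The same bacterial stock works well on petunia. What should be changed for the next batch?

The likeliest cause is too short a co-culture. These clusters give little or nothing after two or three days, whereas six or seven can give expression in roughly a third. The reason is unknown. Simply waiting longer on agar invites overgrowth, so combine the extra days with nearly dry filter paper, which restrains the bacteria for up to ten days.

1. Cut clusters about 5 mm across from cultures two to seven months old that have been subcultured monthly.
2. Suspend the bacteria at an OD600 of 0.5 in half-strength MS with 30 g/L sucrose and 200 µM acetosyringone, pH 5.4.
3. Immerse the clusters for 30 minutes at room temperature, then pipette off the liquid.
4. Put ten clusters in each 100 mm dish on filter paper with only about 40 µL of inoculation medium and no agar.
5. Keep them dark at 24°C for six days, checking for drying and overgrowth.
6. Move them directly to bud multiplication medium with 50 mg/L kanamycin and 250 mg/L carbenicillin. Shoots take five to eight weeks.
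7. Elongate shoots under the same selection, then lower kanamycin to 35 mg/L for rooting.
8. Check for uniform fluorescence, confirm integration molecularly, and count at most one event per original cluster.

The timing rests on limited evidence, and the other settings are working values. For a new cultivar, compare three, five, six, seven and nine days, with four plates of ten clusters each, and repeat. At a fixed time after inoculation, score browning, overgrowth and the percentage of inoculated clusters expressing GFP. Adopt the shortest duration giving near-maximal expression and healthy regeneration. While the tissue stays clean and healthy, try more time before vacuum infiltration or extra wounding.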